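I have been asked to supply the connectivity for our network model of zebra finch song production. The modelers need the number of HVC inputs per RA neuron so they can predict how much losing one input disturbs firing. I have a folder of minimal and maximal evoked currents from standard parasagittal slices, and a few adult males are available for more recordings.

First I need slices cut with the hemisphere on a roughly 26° ramp, medial face against it and dorsal side downhill. HVC and RA being equally lateral does not keep their axons within a parasagittal slice. Our files may therefore undercount inputs, making each one too influential in the model.

The angle is only loosely supported, so I will cut the opposite hemispheres flat. If tilting raises maximal currents while single-fiber currents stay similar, I will give the modelers the tilted counts, marked as lower bounds.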